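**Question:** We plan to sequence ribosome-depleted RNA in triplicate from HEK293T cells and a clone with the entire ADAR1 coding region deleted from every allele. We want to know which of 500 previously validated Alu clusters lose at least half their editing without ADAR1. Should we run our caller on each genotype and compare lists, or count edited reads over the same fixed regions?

**Best answer:** The usual worry is a surviving isoform, which your full deletion excludes.

Disabling one of two enzymes with a common product can mislead if you interpret the remainder as background. ADAR2 can keep nearly half of clustered Alu editing going, mainly in introns. Labs' findings conflict, so check with a double knockout whenever you need to declare calls false.

You, though, are asking only what is lost without ADAR1. A cluster that ADAR2 keeps fully edited is correctly left off your list, and the single knockout answers that directly.

Choose fixed regions, since presence on a caller's list doesn't measure editing level. Calculate G/(A+G) in both genotypes, skip poorly covered clusters, and report those that reproducibly fall by half or more.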